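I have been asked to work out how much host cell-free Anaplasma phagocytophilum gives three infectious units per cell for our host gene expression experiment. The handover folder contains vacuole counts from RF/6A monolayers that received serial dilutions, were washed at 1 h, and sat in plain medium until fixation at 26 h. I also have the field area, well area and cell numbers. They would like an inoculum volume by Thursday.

My dose depends on each vacuole representing one infectious unit, but release starts at about 18 h. By 26 h, primary vacuoles have emptied and secondary ones have appeared. These counts could be roughly fourfold low, so I would overdose the cells. That figure is too rough to use as a correction.

I will titer a fresh preparation, adding chloramphenicol to 105 µM in every titration well at 16 h and leaving it until fixation at 24 h. Release needs bacterial protein synthesis, so the vacuoles will stay full. My volume is then 3 × cell number ÷ titer.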